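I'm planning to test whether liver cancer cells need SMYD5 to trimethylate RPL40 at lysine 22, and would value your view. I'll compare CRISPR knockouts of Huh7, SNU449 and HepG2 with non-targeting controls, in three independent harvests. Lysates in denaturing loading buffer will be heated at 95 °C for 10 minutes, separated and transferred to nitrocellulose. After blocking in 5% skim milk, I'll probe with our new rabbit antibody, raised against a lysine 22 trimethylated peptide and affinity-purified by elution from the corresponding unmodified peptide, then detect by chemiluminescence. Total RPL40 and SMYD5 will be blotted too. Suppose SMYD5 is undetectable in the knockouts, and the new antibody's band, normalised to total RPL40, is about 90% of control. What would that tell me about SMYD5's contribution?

It would tell you almost nothing about SMYD5's contribution, because the antibody, purified that way, is probably reporting RPL40 whether it is methylated or not.

The tempting reading is that another enzyme supplies most of the trimethylation. For that to hold, the band must depend on the methyl groups, so I'm thinking about what ends up in your tube. A rabbit immunised with the trimethylated peptide makes some antibodies that need the modification and others that recognise the surrounding sequence. On a column of unmodified peptide, the ones that need trimethyl-lysine flow through, while those that can bind without it are retained. By keeping the eluate, you select the very antibodies you wanted to remove.

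Your new blot would then be essentially a second total RPL40 blot. Dividing one by the other should give about 100% even if the knockouts have lost all their trimethylation, and 90% is within ordinary blotting variation of that. Three cell lines and three harvests won't help, since they all share the reagent. The SMYD5 blot confirms the knockout but says nothing about the mark.

I would go back to the serum, or the flow-through if you saved it. Capture antibodies on the trimethylated peptide, elute them, then pass them over the unmodified peptide and keep what does not bind. Test that fraction on a dot-blot dilution series of unmodified, mono-, di- and trimethylated lysine 22 peptides, plus an unrelated trimethyl-lysine peptide. Unmethylated recombinant RPL40 should also be blank on a western. Alternatively, targeted mass spectrometry can measure lysine 22 methylation directly.

If the band disappears in the knockouts with a validated antibody, these cells need SMYD5 for the mark. If it still sits near 90%, you would then have good reason to look for another enzyme.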